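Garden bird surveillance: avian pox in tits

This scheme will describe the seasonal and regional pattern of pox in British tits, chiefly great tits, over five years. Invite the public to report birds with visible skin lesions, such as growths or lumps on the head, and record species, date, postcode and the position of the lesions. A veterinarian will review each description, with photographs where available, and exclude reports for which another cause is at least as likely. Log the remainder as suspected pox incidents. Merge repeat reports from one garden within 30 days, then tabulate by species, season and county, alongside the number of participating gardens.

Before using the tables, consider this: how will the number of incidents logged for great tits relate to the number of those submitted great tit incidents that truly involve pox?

Let's imagine that after five years our great tit count turns out to be wrong, even though every report was reviewed and duplicates were merged. The step those checks cannot verify is the move from a visible lump to a diagnosis, because the veterinarian never examines tissue. We could have gone wrong in either direction.

First, we might have logged lookalikes, such as engorged ticks, abscesses, injuries or tumours. Ticks deserve most thought because they attach around the eyes and bill and have their own seasonality. To inflate our count substantially, though, these alternatives would have to make up a sizeable share of reports and also survive review. Pox in great tits typically produces conspicuous, often very large nodules on the head, and this is the British tit most often affected. Ticks are usually small, smooth and recognisable in photographs, while tumours and abscesses are sporadic. Among great tits with growths striking enough to prompt a report, pox should be much the commonest cause.

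Second, we might have discarded real pox because the description was vague or the lesion small. Our exclusion rule will lose a few such cases, but people mostly report the obvious growths that are easiest to classify. Birds with mild or internal disease will often go unreported, which matters for prevalence, but they never enter the submitted set we are asking about. Likewise, merging reports within 30 days changes birds and sightings into incidents on both sides of our comparison.

So we should expect the number of logged great tit incidents to be close to the number of submitted incidents that truly involve pox, with a few false inclusions and a few wrongful exclusions. We can reasonably use the tables to describe seasonal and regional patterns in reported disease, keeping the label of suspected pox and reading them alongside the number of participating gardens.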